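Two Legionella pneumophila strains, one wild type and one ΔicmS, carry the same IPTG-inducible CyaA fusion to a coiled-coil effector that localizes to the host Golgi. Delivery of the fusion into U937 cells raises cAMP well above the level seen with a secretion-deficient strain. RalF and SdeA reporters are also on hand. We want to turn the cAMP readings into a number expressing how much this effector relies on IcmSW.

The conventional comparison uses matched post-exponential cultures, but it confounds loss of the adaptor with loss of secretion capacity. To see why, approximate the signal within the assay's linear range as:

cAMP = B + k × N × F × M × A.

Here B is background, k is a constant, N is bacterial number, F is fusion per bacterium, M is machinery capacity, and A is how efficiently the effector engages that machinery. With N and F matched, we obtain:

R = (mutant cAMP − B) / (wild-type cAMP − B) = (mutant M / wild-type M) × (mutant A / wild-type A).

We want the second factor, so the first must equal one. On entry into stationary phase, however, ClpAP degrades the coupling protein DotL in ΔicmS cells alone. The first factor falls, lowering R even for an independent effector. During exponential growth, DotL is retained and Dot/Icm already works, while IPTG can supply F. The procedure follows from this.

1. Establish when M is comparable. Blot equal cell amounts for DotL hourly in both strains, from early exponential into stationary phase.
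2. Match F by adding a suitable IPTG concentration in early exponential phase. Allow about 2.5 hours, which is a practical choice rather than an established optimum.
3. Preserve M by harvesting in late exponential phase, with density rising and mutant DotL undiminished. Begin induction sooner if it would overrun.
4. Match N by spinning equal numbers of washed bacteria onto differentiated U937 cells. Measure cAMP after one hour, taking B from the secretion-deficient strain.
5. Calculate R for the candidate and both controls. Dependent SdeA should give a low value.

Because RalF needs no adaptor, its R estimates the machinery factor. A value near one lets us attribute the candidate's deficit to adaptor dependence. A lower value despite matched expression calls for an earlier harvest.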